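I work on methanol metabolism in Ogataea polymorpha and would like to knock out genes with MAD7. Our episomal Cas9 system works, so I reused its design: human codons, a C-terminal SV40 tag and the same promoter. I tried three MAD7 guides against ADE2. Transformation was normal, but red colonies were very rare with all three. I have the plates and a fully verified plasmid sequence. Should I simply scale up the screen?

The SV40 tag borrowed from Cas9 stands out, because all three guides depend on it. In another methylotrophic yeast, Komagataella phaffii, this nuclear localization signal supports Cas9 yet usually leaves MAD7 barely functional. Substituting the signal from K. phaffii Set7 can turn rare editing by human-codon MAD7 into frequent editing. How frequent depends heavily on the particular codon optimization, so signal and gene have to be selected together.

That behavior may not carry over to Ogataea. Test it before enlarging the screen:

1. Take your present gene, a human-codon gene validated with Set7 in K. phaffii, and the developer's E. coli-optimized gene. Have the latter two synthesized without any recoding.
2. Build each with either SV40 or Set7 at the C terminus, giving six plasmids with identical promoters and the same guide.
3. Transform them alongside empty vector and note yields, as scarce colonies may mean toxicity.
4. Score 40–70 random colonies per plasmid and sequence several red ones.

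Keep the best pair intact. If all six fail, examine further guides and expression, or stay with Cas9 if licensing permits.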